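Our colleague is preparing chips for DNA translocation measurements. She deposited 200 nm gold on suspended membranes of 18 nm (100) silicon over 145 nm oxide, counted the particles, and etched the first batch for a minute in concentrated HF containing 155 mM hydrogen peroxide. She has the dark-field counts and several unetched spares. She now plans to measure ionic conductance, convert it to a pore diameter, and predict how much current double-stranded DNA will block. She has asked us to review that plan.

The conversion assumes round openings, and this bath is likely to have made slits. It easily meets the bulk silicon criterion, [HF]/([HF] + [H2O2]) above 0.7, but that does not secure roundness in a thin film. At her peroxide level, large gold particles move laterally, probably because the oxide halts downward etching while oxidant is still abundant. The cuts stay under 10 nm wide but can extend for micrometers. Their conductance would yield a meaningless diameter and a wrong blockade prediction.

She should remake the chips from her spares with about 20 mM peroxide, keeping HF near 19 M. The mixture is water, 49% HF and 30% peroxide at 160:320:1 by volume, freshly prepared.

Her gold can stay the same. Particles wider than 1.1 times the silicon thickness detach in this bath and leave pores of roughly 4–5 nm. After counting them in dark field, she should protect exposed backside oxide and etch one chip under a 10–20 µL drop for about 60 seconds. Full HF precautions are essential, as even a small skin exposure can be lethal.

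Next she should survey SEM fields several micrometers across, and only then magnify individual sites. Any slits call for another attempt with half the peroxide and unchanged HF. Occasional surface tracks occur in good baths too, so the deciding feature is a circular oxide undercut, usually 200–300 nm across, seen by differential interference contrast microscopy. She should count pores from those undercuts. On her membranes, widths above 180 nm indicate open channels. TEM then supplies the diameters.

This check matters because support for the recipe is qualitative and limited to one HF level. A change in doping, catalyst or acid strength needs recalibration. Once shape, number and size are confirmed, she can interpret conductance and estimate the DNA blockade.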